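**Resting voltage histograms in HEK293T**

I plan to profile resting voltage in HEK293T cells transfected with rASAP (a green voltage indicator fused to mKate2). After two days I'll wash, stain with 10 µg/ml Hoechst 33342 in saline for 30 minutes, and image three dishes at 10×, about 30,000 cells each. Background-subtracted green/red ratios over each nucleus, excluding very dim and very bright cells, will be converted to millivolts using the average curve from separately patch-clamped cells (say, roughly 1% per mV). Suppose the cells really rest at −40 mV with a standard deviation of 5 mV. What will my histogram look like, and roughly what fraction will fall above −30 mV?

If the ratio reported only voltage, you would see a peak at −40 mV with a 5 mV standard deviation and, assuming normality, about 2.3% of cells above −30 mV.

However, that entire standard deviation is just 5% in ratio. Cells also differ in fluorophore maturation, background and the share of sensor trapped in internal membranes, which a nuclear region at 10× cannot separate from surface signal. Every 1% of this variation becomes a spurious millivolt. Rough but plausible scatter of 10–20% would give an apparent standard deviation of 11–21 mV. Brightness gating removes only some of it, an average calibration removes none, and more cells simply define the broadened curve more precisely. You can estimate the actual scatter by imaging cells held near 0 mV with gramicidin.

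Expect a histogram dominated by measurement variation, centred near −40 mV if the calibration transfers, with very roughly 20–30% of cells appearing above −30 mV even though only about 2% really rest there.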